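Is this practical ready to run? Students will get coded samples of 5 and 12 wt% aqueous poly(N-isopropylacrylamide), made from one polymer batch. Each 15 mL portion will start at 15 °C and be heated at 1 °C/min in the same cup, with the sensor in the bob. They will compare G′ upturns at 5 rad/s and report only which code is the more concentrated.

Best answer: You have a continuous ramp and a thermometer outside the liquid, a combination that can displace a temperature axis when the two warm unequally fast. In cup-and-bob cells, onsets can come out low, possibly because the sensor is the laggard. Accounts from different labs are mixed, so anyone quoting actual temperatures should check several rates and use the slow plateau.

To spoil your exercise, though, the displacement would have to reverse the order. Both samples are mostly water and share a volume, fixture and programme, so their thermal offsets will be nearly equal. Sliding both curves along the axis leaves the ranking intact.

Run it as written. The upturn is a pre-gel onset that falls with concentration, so have students name the sample that turns upward first as the 12 wt% solution.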